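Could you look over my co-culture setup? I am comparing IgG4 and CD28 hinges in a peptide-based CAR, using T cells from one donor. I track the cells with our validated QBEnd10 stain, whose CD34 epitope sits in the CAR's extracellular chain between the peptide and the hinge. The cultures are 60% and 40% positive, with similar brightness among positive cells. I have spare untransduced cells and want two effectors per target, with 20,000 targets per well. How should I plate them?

Go ahead and normalize on your stain. CD34 can mislead when it is a separate, P2A-linked protein, because it may accumulate while the CAR does not. Your epitope is part of the receptor, so you have already measured surface CAR, and a CD3ζ blot is unnecessary.

Mix two parts of the 60% culture with one part untransduced cells to reach 40%. Then plate 100,000 T cells per well from either culture, giving 40,000 CAR-positive effectors. Include wells with targets alone and with targets plus untransduced cells.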